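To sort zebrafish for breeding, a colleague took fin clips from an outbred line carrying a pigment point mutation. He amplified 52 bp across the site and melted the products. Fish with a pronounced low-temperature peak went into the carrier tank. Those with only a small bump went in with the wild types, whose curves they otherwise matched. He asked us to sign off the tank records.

A heterozygote's curve reflects how much of each allele was amplified. A background variant under either primer, including its 5' end, can handicap the mutant chromosome and make a carrier look nearly wild type. Those small bumps may therefore be a second heterozygote shape, so the records should wait. Retest those fish. If the bumps persist, sequence across both primer sites from farther out, comparing a doubtful fish, a clear carrier and a wild type. The 5' effect is thinly documented, making this confirmation important. Retire the assay if a site is polymorphic.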